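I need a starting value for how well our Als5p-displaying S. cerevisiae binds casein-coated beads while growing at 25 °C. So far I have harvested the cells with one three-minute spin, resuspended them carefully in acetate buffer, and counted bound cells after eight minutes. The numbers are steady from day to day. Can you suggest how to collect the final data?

Collect them from cells that never enter the centrifuge. Als5p responds to force, and even your single spin and careful resuspension can inflate initial binding around 1.7-fold, although the exact factor in your hands is unknown. Grow the yeast in buffered medium, swirl lightly, and slowly pipette culture directly into your eight-minute assay. Report that as your starting value. If acetate buffer is indispensable, first perform the exchange using the culture's own medium, and adopt the procedure only if binding agrees with that of untouched cells.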